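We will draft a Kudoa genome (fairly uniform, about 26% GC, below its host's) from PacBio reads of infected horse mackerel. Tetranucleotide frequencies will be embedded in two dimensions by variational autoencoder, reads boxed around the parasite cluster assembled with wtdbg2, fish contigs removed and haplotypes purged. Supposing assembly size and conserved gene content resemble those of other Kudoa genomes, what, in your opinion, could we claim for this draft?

Tetranucleotide frequencies reflect a genome's base composition and short sequence preferences, and PacBio reads are long enough to carry that signature individually. A variational autoencoder places reads with similar signatures near one another. A fairly uniform genome at 26% GC should therefore form a compact cluster apart from most reads of the more GC-rich fish, which makes this a good case for selecting reads before assembly. Removing fish contigs afterwards deals with AT-rich host sequence that strays into the box, and purging haplotypes limits inflation from alleles assembled twice.

The main question is whether the box could exclude a substantial part of the parasite genome. That would require long stretches with a composition unlike the rest, and there should be few in a genome this uniform. Short atypical segments mostly travel on reads dominated by ordinary flanking sequence. A large loss would also tend to leave the assembly small and short of conserved genes, which is contrary to the supposed result. Other Kudoa genomes are the right benchmark, because myxozoans are reduced and divergent and score poorly against general animal gene sets.

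In my opinion, you could claim a haploid draft of the Kudoa nuclear genome, recovered from infected tissue, with completeness broadly comparable to that of existing assemblies for the genus. It would be suitable for gene annotation, phylogenomics and comparative work, reported with the usual contiguity, coverage and conserved gene statistics.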